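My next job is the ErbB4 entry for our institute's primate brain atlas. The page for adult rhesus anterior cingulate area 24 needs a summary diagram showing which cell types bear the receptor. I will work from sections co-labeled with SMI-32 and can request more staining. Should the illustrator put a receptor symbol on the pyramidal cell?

I need two things before approving that symbol. One is confocal evidence that the double-labeled cells have pyramidal bodies and dominant apical dendrites. The other is ErbB4 overlap with a separate principal-cell marker, so I'll request neurogranin.

Occasional SMI-32 overlap won't suffice, because in area 24 that antibody also reaches dendrites of some big multipolar ErbB4-positive cells. Although probably interneurons, they might be excitatory neurons that are unusual or sectioned obliquely. If my checks clash, the caption will say "unresolved." The symbol goes on only if both come out pyramidal.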